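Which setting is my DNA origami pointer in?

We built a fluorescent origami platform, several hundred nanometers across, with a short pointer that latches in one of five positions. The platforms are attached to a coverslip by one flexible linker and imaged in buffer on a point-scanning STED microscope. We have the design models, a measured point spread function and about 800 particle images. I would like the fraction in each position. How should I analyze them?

Best answer: Most people would blur the five models and pick the best correlation. However, a tethered platform moves between rows, and matching its torn outline can override the small pointer, even with known optics and little tilt.

Instead, generate training images row by row, independently jittering the platform's position and angle each time, enough to cover your roughest images. Teach one network to identify the setting and recover the motionless picture. Afterward, fit orientation using only the chosen model and that recovered picture. This is extrapolated from AFM, so first verify it on fresh STED simulations that include the motion.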